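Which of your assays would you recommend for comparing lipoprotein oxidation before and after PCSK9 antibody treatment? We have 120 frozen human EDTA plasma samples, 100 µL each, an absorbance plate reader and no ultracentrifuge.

I'd use an oxidized LDL sandwich ELISA, paired with an apoB assay. Both work directly on diluted EDTA plasma and are available in absorbance formats. Typically, 100 µL covers both in duplicate, but confirm the volumes in the kit instructions.

ApoB matters because PCSK9 antibodies substantially reduce LDL particle numbers, so oxidized LDL can fall without each particle being less oxidized. Report both the concentration and its ratio to apoB.

- Allow four 96-well plates per assay for duplicates, standards and controls.
- Test dilutions on spare plasma first, ensuring that low post-treatment values will stay in range.
- Keep each patient's samples on one plate, with pooled plasma on every plate, and aim for duplicate CVs below 15%.
- Thaw once on ice, aliquot and return the reserve to −80 °C. Flag hemolysis and previous thaws.

An MDA-LDL ELISA is a good alternative if you want that particular modification. If Lp(a) is central to your question, consider oxidized phospholipids on apoB, measured alongside Lp(a), although this usually needs a luminescence reader or an outside laboratory.

I'd skip TBARS, which is nonspecific in plasma, and conjugated diene assays, which work best with isolated, EDTA-free LDL.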